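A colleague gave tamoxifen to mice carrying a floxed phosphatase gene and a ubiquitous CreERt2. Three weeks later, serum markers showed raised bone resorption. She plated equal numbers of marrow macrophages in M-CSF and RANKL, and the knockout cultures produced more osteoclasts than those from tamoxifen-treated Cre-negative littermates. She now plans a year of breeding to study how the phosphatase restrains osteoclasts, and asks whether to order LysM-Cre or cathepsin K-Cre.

Both choices assume that the gene acts within the osteoclast lineage, which her cultures cannot establish. Those macrophages descend from cells that spent three weeks among mutant stroma and circulating signals. Priming or enrichment of precursors during that time could explain the whole increase, despite equal plating.

Before ordering, she should grow macrophages from Cre-positive and Cre-negative floxed mice that have never received tamoxifen. She should split each preparation between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours, confirm loss by immunoblot, and then add RANKL, including a submaximal dose. The intrinsic effect is the treated-minus-vehicle osteoclast count in Cre-positive cells, minus the same difference in Cre-negative cells.

If this reproduces the increase, an osteoclast-lineage cross is justified, with LysM-Cre reaching precursors and cathepsin K-Cre acting later. If deletion is efficient and the confidence interval sits near zero, excluding her original effect, a driver for other cells, such as osteoblasts, is the better first investment. A role in earlier progenitors, or one needing signals absent from culture, would remain possible.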